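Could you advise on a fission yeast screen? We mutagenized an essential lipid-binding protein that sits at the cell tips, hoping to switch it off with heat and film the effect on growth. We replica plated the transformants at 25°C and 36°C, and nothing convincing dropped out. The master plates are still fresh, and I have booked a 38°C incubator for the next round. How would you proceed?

Replate those masters at 25°C, 32°C, 34°C and 36°C before going hotter, and measure the shelf temperatures. Keep colonies that grow at 25°C and fail anywhere warmer, even if further heat restores growth. Heat responses may mask defects: some budding yeast boi1 mutants fail at 35°C yet grow at 37°C, possibly because extra PI(4,5)P2 supports their weakened lipid-binding domain. Whether fission yeast does this is unknown, so test dilutions beside the parent across the range, and film each mutant where it actually fails. If your library was integrated, consider a plasmid version too, as only plasmids yielded those boi1 alleles.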